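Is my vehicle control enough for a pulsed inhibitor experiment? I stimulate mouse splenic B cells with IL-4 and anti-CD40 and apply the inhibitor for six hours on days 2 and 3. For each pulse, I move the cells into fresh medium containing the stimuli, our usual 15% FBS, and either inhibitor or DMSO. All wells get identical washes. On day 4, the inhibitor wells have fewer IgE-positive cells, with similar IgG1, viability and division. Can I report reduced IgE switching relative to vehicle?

**Best answer:** Yes. Pulsed treatments need extra care when they involve removing serum, because FBS supplies glucocorticoids that support IgE switching. Two six-hour gaps can lower IgE while barely affecting IgG1, and you would then add corticosterone during the gaps.

Your pulses contain the usual 15% FBS, so that supply was never interrupted and there is nothing to replace. Compare inhibitor with DMSO within each mouse, treating mice as the replicates. Report the IgE reduction alongside your IgG1, viability and division data.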